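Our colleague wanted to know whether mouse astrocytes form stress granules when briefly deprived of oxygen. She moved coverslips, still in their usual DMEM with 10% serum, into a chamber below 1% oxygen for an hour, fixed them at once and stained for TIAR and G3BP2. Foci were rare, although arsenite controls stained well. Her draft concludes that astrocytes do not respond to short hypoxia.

The conclusion is premature. Many DMEM formulations contain 1 mM sodium pyruvate, which can prevent hypoxic granules, and arsenite only shows that the staining works. She should rinse the cells into pyruvate-free, high-glucose DMEM with glutamine and her usual serum about an hour before hypoxia, then repeat the exposure. Because the evidence comes from glioblastoma cells, she should also run her original medium and the new medium with 1 mM pyruvate restored, each with normoxic controls. Hypoxic granules that disappear with the add-back would show that pyruvate masks the response.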